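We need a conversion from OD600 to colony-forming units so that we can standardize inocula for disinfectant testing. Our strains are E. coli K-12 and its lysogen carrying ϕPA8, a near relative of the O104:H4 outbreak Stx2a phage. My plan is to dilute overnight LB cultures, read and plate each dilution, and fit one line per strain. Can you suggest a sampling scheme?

Find out first whether your overnight cultures have passed through a crash. Certain K-12 lysogens of these phages double normally in LB, then fall to roughly 10–30% of the parent's final OD, probably by phage-driven lysis. A conversion from such cultures may not fit growing cells.

Under suitable containment, follow both strains in triplicate for 24 hours, plating along the way. If only the lysogen declines from its peak, exclude its post-peak samples. Build the calibration from exponential cultures, and prepare your inocula at that same stage.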